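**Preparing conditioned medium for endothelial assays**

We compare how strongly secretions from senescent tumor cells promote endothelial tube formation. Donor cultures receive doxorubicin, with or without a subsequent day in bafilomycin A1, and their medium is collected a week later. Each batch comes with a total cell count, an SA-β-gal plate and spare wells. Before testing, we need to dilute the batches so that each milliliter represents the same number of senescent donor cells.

SA-β-gal staining can remain nearly absent a week after bafilomycin, even in cells that otherwise appear senescent.

1. Exclude it from scoring, because undercounting donors would leave their medium too concentrated.
2. Score enlarged, p21-positive cells that stay negative after 24 hours of EdU, since these markers avoid the lysosomal enzyme. Use untreated 95th percentiles for size and p21.
3. Multiply that fraction by total cells and divide by medium volume, then dilute to match.
4. Cross-check against cells above 4C DNA content and against staining in doxorubicin-only wells, because this score still needs validation.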